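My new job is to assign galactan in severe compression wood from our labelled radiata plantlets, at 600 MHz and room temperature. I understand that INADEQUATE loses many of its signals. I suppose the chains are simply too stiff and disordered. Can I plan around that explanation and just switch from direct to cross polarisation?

Partial rigidity with disorder is the likely cause, but I can't assume it, since overlapping cellulose might be largely responsible. Besides, INADEQUATE stays incomplete with cross polarisation.

Subtraction works whichever explanation holds. I need matching cross-polarisation proton-driven spin diffusion spectra, mixed for 30 ms, from compression and opposite wood. I'll remove the opposite-wood contribution from the 78.5 and 69.5 ppm slices, scaling first on cellulose at 89 ppm and requiring whole galactose patterns that withstand rescaling. That yields every backbone and terminal shift, though no amounts. I'll harvest both sides of the stems.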